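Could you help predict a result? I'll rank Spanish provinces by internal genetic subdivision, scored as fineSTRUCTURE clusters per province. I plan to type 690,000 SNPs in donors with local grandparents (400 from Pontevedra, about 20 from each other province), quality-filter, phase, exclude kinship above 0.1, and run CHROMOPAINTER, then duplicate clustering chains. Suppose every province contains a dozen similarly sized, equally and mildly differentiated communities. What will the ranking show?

Pontevedra will very probably rank first, even though every province is equally subdivided.

FineSTRUCTURE splits groups only when their haplotype sharing provides enough evidence, and that evidence grows with sample size. Pontevedra contributes roughly 33 donors per community, giving a good chance of resolving several or most of them. Elsewhere, each community contributes only one or two on average, and some will be missed, so mild differences will collapse into one or a few clusters. Duplicate chains can agree perfectly while sharing this bias.

The ranking would therefore mainly reflect sampling effort. To compare provinces, repeatedly subsample Pontevedra to 20 donors and rerun both the painting and the clustering.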